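A microbiologist who feeds benzene and nitrate to a dilute culture would naturally assume that rising nitrite means falling benzene. I've been reading that nitrite can climb before any benzene goes, probably because other community members consume the medium's vitamins first. Only measuring benzene itself settles the matter.

My other reading concerned free cysteine in cells. The capping reagent used to preserve it also drags cysteine out of a reversible complex with pyruvate, so the result includes material that was never free. The chemistry differs, but both numbers collect from two sources and get reported under one.

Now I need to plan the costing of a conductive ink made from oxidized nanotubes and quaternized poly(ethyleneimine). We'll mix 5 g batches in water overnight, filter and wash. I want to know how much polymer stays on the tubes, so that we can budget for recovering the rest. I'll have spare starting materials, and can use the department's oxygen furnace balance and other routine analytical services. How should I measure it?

My first impulse is to burn off the coating and weigh the loss. But lost mass would be my nitrite, with tube carbon as the second source. As with the capping reagent, the measurement itself would bring that source into play. I'd overestimate what stays bound and undervalue the recoverable polymer.

The particular fact I need is that coated tubes probably burn below 400 °C in oxygen, although bare ones last to about 500 °C. Even with a blank, polymer can read two to three times too high. So I'll request CHN analysis of the thoroughly dried product, the starting tubes and our exact polymer. The bound fraction of the product is (N_product − N_tubes)/(N_polymer − N_tubes). I'll multiply by the dry batch mass, then assay the filtrate and washes, which should contain the rest of the polymer added.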